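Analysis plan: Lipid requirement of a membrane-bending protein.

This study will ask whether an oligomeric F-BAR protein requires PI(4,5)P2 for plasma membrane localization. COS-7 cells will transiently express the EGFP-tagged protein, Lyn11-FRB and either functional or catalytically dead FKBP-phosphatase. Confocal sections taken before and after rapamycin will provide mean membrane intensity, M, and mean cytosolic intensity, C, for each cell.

The first analysis will compare unnormalized L = 100 × M/(M + C) in additional, untreated cells expressing the protein alone or with Lyn11-FRB. Expression, total DNA and time after transfection will be matched, and free EGFP will define the floor.

This comparison takes priority because the anchor itself lowers localization of at least one oligomerizing lipid binder in this cell line. Dead-enzyme cells also carry the anchor, and normalizing to pre-rapamycin values conceals the deficit.

Weak or absent responses will be followed up without the anchor, using 14 hours of constitutively active 5-phosphatase IV expression against inactive enzyme and protein alone. Separate wells must show a PI(4,5)P2 reporter displaced and a phosphatidylserine reporter retained. Loss confined to the active enzyme will support dependence, whether direct or indirect.

If baseline L is unaffected and well above the floor, a rapamycin negative will be reported as retention over minutes. If the anchor depresses L, that negative will be declared inconclusive, and the conclusion will rest on constitutive depletion.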